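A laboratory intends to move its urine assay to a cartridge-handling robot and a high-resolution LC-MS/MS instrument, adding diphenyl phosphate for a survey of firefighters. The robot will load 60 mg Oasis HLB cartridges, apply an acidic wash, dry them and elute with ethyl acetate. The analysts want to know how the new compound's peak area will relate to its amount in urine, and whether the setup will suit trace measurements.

An amount n in urine produces an area A = n × R × E × S × k. Here R is the fraction extracted, E the fraction surviving evaporation, S the signal fraction surviving ion suppression, and k the instrument response.

A better detector cannot raise R. Nor can R be borrowed from other analytes: under this protocol, most recover well on HLB, yet diphenyl phosphate recovers far worse than on 30 mg Bond Elut Plexa.

To isolate R, add the same amount to an unspiked urine's eluate before evaporation. Its area is B = n × E × S × k, so percent recovery is 100 × A/B. Because S cancels, suppression needs its own comparison against a solvent standard.

Measure A and B in triplicate on both sorbents, with blanks, doubling wash and eluent volumes for HLB. Spike labeled diphenyl phosphate if the urine already contains the compound. Include all assay targets, since the ranking can reverse, as it does for 5-hydroxy-imidacloprid. If the large HLB loss is confirmed and the other priority targets tolerate Plexa, program the robot for Plexa.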